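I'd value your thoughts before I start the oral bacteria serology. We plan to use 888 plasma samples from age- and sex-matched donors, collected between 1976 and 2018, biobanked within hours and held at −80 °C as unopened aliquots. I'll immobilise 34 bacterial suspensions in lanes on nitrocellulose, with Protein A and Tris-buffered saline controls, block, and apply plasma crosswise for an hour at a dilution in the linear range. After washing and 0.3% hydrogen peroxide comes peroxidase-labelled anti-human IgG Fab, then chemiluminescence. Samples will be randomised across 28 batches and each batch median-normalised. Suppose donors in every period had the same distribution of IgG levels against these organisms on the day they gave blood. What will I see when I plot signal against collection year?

Let's put storage time beside the rate of damage. Our oldest samples have spent 42 more years in the freezer than our newest. To lose 20% of their binding over that gap, they would need to decay by roughly 0.5% a year. IgG is a robust protein that keeps its activity for weeks or longer in a refrigerator, and at −80 °C molecular movement and proteolysis are almost arrested. With prompt banking and unopened aliquots, we also avoid repeated thawing. We should expect any loss to be small beside the severalfold differences typical between donors.

Could old tubes instead have dried out and concentrated the antibody? A 10% rise would require losing roughly 45 microlitres from a 500 microlitre aliquot. At that temperature the vapour pressure of ice is tiny, so this is unlikely in sealed tubes.

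Next we can ask whether the assay could manufacture a slope. We are working in the linear range, so saturation should not distort the comparison. Each batch holds about 32 samples drawn at random across the years, so membrane and exposure differences are not tied to sample age. Median normalisation rescales old and new samples together, adding a little noise without favouring either.

We should therefore see an essentially flat plot for each organism, with broad donor scatter and similar medians from 1976 to 2018. Across 34 organisms an occasional small slope may appear by chance, but we have no reason to expect systematically weaker signals from the older plasma.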